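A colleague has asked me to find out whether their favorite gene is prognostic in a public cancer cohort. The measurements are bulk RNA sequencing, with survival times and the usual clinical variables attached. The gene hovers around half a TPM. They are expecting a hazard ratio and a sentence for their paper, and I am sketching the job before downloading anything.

With so few reads, my answer could depend on the pipeline. Two standard quantifications may correlate as weakly as roughly 0.4, and one download would never reveal it. The evidence is narrow, so I should check this gene directly. I will get two separately processed versions, name the primary before viewing outcomes, and correlate them in shared patients. After scaling each log measure as (x − mean)/SD, I will fit identical Cox models to those same people. My colleague gets both hazard ratios, their intervals and the correlation, with conflicting conclusions marked processing-sensitive.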